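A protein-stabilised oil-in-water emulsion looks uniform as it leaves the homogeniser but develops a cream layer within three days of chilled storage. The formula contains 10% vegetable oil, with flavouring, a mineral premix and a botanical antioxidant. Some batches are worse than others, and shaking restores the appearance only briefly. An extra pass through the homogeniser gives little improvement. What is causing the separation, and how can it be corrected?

The likeliest cause is flocculation by the mineral premix. Calcium and magnesium screen the protein's charge and bridge droplets into clusters that rise quickly and re-form after shaking, which explains why extra homogenising barely helps. Add the minerals diluted and last, and try 0.05 to 0.2% trisodium citrate or a less soluble mineral salt.

Next is pH drifting towards the protein's isoelectric point, usually around 4.5 to 5. Compare good and bad batches, and hold a neutral product at 6.8 to 7. If it runs low, measure before and after adding the botanical, since some water-soluble extracts may contain acid as a stabiliser, though the protein should buffer much of it. Botanical polyphenols can also bridge proteins, which calls for a lower dose or a low-tannin extract. Finally, there may be too little dissolved protein, so aim for about 1 to 2%, fully hydrated before homogenising.

To separate these, split one base emulsion into portions with no additions, minerals only, botanical only and both. Match their pH and chill them in clear tubes for three days. Whichever addition brings on creaming is your culprit, while creaming in all four points to the base. Meanwhile, look at a bad batch under the microscope. Clusters confirm flocculation, whereas large separate droplets suggest insufficient protein or a worn homogeniser valve.

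If slight creaming remains, try about 0.03% high-acyl gellan, heated to hydrate it. Be careful with xanthan, since low doses can speed up separation.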